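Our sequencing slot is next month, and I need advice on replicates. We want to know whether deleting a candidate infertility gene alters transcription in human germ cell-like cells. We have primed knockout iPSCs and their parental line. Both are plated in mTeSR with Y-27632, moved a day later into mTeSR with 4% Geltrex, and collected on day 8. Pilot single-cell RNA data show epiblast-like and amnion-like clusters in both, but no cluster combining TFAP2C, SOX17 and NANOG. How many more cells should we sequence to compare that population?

Sequencing more cells is unlikely to help, because your cultures probably lack that population. Adding Geltrex a day after plating gives epiblast-like or amniotic tissue without germ cell-like cells, even in the parental line. With an overlay at about 2 hours, amnion-like cells emerge and induce germ cell fate in their neighbours. Correct this first, timing everything from seeding.

1. Coat plates with 1% Geltrex for at least an hour at 37°C. Include spare wells for staining.
2. Seed both lines as single cells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632, and incubate at 37°C.
3. At 2 hours, gently exchange the medium for mTeSR containing 4% (v/v) Geltrex, mixed cold, plus 10 µM Y-27632. Match this interval between lines, or a handling difference could look like a gene effect.
4. At 24 hours, give fresh overlay without Y-27632. Replace it daily, Geltrex included, and avoid BMP, WNT and TGF-β/NODAL inhibitors.
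5. As a negative control, treat separate parental wells with 500 nM LDN193189 for the first two days.
6. Stain spare wells for ISL1-positive cells at 24 hours and SOX17-positive, ISL1-negative cells around 36 hours. On day 3, divide TFAP2C/SOX17/NANOG triple-positive cells by all cells. Expect a few percent in the parental line.
7. Once that check passes, collect on day 8, when roughly a fifth of parental cells should express both TFAP2C and SOX17.

The best interval is only coarsely known, so first try 2, 12 and 24 hours with your parental line and matrix lot, and select by day 3 counts.

Then divide the number of germ cell-like cells you need by each line's measured fraction. Obtaining 500 at a fraction of 0.2 requires about 2,500 cells passing quality control. Use at least three independent differentiations per genotype, and treat those as your replicates.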